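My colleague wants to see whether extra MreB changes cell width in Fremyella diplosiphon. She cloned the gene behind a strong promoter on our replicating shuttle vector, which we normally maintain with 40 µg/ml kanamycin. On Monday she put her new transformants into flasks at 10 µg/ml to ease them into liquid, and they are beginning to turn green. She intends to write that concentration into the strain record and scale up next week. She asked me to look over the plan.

I would hold off on both. A green first flask can occur at roughly four times the dose a strain can sustain, with lysis appearing only a few transfers later. Her reduction also may be too small. With a shape protein strongly expressed from a plasmid, the limit can be around a tenth of the vector's dose, probably because heavier selection enriches cells with more copies.

She should move some cells to about 2.7 µg/ml today, which is 40 divided by 15. She should then set up 40, 20, 10, 5, 2.5 and 1.25 µg/ml, with plasmid-free cells at each level, and passage everything several times. Spinning down a sample at every passage will reveal lysis as blue or pink liquid above the pellet.

The record should list a concentration that repeatedly supports growth without lysis and preserves the plasmid. Should untransformed cells survive there too, early passages and frequent plasmid checks are the remedy. Her immunoblot and width comparison need an empty-vector control in that same medium.

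This expectation comes mainly from BolA, so her own series must settle the threshold for MreB.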